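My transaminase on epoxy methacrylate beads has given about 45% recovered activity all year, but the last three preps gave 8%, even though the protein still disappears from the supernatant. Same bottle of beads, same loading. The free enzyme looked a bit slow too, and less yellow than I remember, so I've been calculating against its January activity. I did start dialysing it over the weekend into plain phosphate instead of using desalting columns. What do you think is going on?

Your enzyme has most likely lost its PLP during the weekend dialysis. That explains the faded yellow and slower free enzyme, and the cofactor-free protein still binds but is less stable during coupling. Using January's activity also blames the beads for activity lost beforehand.

1. Incubate some dialysed enzyme with 0.1 to 1 mM PLP for an hour in the dark, then assay it beside an untreated portion. Recovery confirms cofactor loss, and the band near 410 to 420 nm should return once you remove excess PLP.
2. If recovery is only partial, some protein has probably unfolded or aggregated over the weekend. Spin it, check the soluble protein, and use a fresh prep if it stays slow.
3. Go back to desalting columns, with 0.1 mM PLP in the exchange, coupling and storage buffers. If you prefer dialysis, keep it cold, overnight and supplemented with PLP.
4. Calculate recovery against the same enzyme solution assayed on the day of coupling.

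Try soaking the three poor preps in PLP too, although enzyme fixed in an inactive form may not recover. Only if fully active, desalted enzyme still gives 8% would I suspect the beads, since epoxy groups hydrolyse with moisture while protein can still adsorb. In that case, compare them with a fresh bottle.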